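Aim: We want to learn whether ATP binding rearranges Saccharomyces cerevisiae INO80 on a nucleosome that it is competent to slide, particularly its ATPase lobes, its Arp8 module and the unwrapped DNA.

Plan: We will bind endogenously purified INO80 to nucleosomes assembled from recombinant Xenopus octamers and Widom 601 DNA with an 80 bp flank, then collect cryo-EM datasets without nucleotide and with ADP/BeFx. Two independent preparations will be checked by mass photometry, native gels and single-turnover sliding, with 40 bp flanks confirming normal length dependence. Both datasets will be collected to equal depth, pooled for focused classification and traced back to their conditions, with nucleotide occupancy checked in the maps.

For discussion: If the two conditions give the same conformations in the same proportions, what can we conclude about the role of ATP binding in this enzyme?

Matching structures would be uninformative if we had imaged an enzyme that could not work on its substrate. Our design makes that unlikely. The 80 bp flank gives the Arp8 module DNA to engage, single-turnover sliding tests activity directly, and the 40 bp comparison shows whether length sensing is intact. But does being able to slide a nucleosome mean spending much time in the active state? Sliding can proceed through a conformation that is only rarely visited, whereas cryo-EM mostly shows the common ones. We are giving a yeast enzyme frog histones, and yeast histones differ appreciably from those of vertebrates. INO80 grips the histones as well as the DNA, so poorer contacts could leave most particles in a resting state even with nucleotide bound. Length dependence could still look normal, since both flanks would carry the same handicap.

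Matching datasets would therefore show only that ADP/BeFx causes no detectable rearrangement on Xenopus nucleosomes. They could not tell us that ATP binding leaves INO80 unchanged on its own substrate.

We should assemble yeast histones on the same 80 bp flank construct and collect both conditions on those. Before making grids, we should compare single-turnover rates on the two substrates, cooling the reactions equally if either is too fast to follow. Much faster sliding with yeast histones would be a strong sign that our original substrate hinders activation.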